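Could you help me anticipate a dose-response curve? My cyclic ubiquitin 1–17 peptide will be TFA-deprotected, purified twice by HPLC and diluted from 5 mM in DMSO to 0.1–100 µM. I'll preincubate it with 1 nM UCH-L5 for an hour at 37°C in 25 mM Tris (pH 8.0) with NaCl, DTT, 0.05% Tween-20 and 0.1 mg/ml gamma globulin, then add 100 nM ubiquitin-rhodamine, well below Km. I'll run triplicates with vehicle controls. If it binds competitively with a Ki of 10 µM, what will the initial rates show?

Let's start with the competition. The IC50 equals Ki multiplied by (1 + [S]/Km), and with substrate well below Km that factor is close to one. At 1 nM enzyme we also deplete essentially none of the peptide, so the fractional rate should be 1/(1 + [I]/10 µM).

Could something accompanying the peptide mimic that? Our top dose brings 2% DMSO, which matched vehicle controls account for, and the midpoint needs only 0.2%. After HPLC, a few trifluoroacetate counterions per peptide give us roughly a few hundred micromolar at most, far too little to shift 25 mM Tris appreciably. Two purifications should remove the deprotection scavengers, and DTT protects the catalytic cysteine against oxidation.

We might also wonder whether this hairpin-forming sequence aggregates and traps enzyme, or dims the rhodamine. Tween-20 and gamma globulin work against nonspecific sequestration, and the peptide has no chromophore that absorbs at rhodamine's wavelengths. To move our midpoint, either effect would have to be substantial near 10 µM, which is unlikely. Any solubility trouble would appear first at 100 µM.

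So we expect an ordinary sigmoid against log concentration, with an IC50 of about 10 µM and a Hill slope near one. Relative to vehicle, initial rates should be about 99% at 0.1 µM, 91% at 1 µM, 50% at 10 µM, 25% at 30 µM and 9% at 100 µM. Early progress curves should be linear, and our highest dose will stop just short of the bottom plateau.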